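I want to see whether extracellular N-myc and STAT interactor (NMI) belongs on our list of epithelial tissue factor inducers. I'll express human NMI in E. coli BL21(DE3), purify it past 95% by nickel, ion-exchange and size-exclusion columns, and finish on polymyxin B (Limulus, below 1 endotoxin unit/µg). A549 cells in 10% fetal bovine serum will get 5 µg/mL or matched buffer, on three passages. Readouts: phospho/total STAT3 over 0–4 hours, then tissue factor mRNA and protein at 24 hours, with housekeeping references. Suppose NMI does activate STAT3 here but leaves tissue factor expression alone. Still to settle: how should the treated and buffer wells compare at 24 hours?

STAT3 phosphorylation is an early signalling event and need not lead to induction of any particular gene. If NMI leaves tissue factor alone, a difference at 24 hours would have to come from something else in the preparation.

The obvious candidate in a protein made in E. coli is endotoxin, which can induce tissue factor and would be absent from the buffer wells. How much could there be? Below 1 unit/µg at 5 µg/mL means below 5 units/mL, or roughly 0.5 ng/mL of lipopolysaccharide at most. That could matter with monocytes, which are extremely sensitive. A549 cells, however, have weak TLR4 signalling and little membrane CD14. Serum supplies soluble CD14 and lipopolysaccharide-binding protein, but even then these cells generally need hundreds of nanograms to micrograms per millilitre for a modest response. My upper limit is a few hundredfold or more below that, so residual endotoxin should not move tissue factor measurably.

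Both groups get the same serum, buffer and handling, so basal tissue factor expression and any response to fresh medium will be shared. I should expect a detectable signal in both, with some variation between passages, and will compare each treated sample with its own passage's buffer control after normalising to the housekeeping references.

The early blots should show a higher phospho/total STAT3 ratio with NMI at some point in the first four hours, confirming that the cells responded. That result, followed by unchanged tissue factor, would keep NMI off our list for this cell line, dose and time point.

At 24 hours, treated and buffer wells should have essentially the same tissue factor mRNA and protein, with treated-to-buffer ratios near 1 across the three passages.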